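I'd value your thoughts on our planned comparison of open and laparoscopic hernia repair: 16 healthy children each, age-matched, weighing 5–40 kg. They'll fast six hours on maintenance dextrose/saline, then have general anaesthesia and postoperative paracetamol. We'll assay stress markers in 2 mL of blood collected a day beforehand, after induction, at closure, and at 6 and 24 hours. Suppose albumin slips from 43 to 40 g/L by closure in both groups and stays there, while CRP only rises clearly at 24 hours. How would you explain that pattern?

The albumin fall is about 7% and is complete by closure. Albumin has a half-life of roughly three weeks, so neither a six-hour fast nor reduced hepatic synthesis could act quickly enough. Plasma expansion of about 7.5%, roughly 3–4 mL/kg, would suffice, and maintenance fluid, recumbency and anaesthetic vasodilation can readily produce that.

Blood sampling could contribute in the smallest children. However, a 5 kg child has roughly 400 mL of blood, and only 6 mL is taken by closure, some of it a day earlier. That is about 1.5%, and far less in larger children. Inflammatory capillary leak is also possible, but should be modest after hernia repair, and a dominant leak would tend to deepen the fall postoperatively.

CRP requires cytokine signalling followed by new hepatic synthesis. It starts rising at around 6 hours and peaks at roughly 24–48 hours, so a clear increase only in the last sample is expected.

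The likeliest explanation is therefore mild haemodilution and fluid redistribution common to both groups, followed by a normal acute-phase response to surgery. A fall already present after induction, or a parallel fall in haematocrit, would support this. The albumin change says little about which operation is more stressful.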